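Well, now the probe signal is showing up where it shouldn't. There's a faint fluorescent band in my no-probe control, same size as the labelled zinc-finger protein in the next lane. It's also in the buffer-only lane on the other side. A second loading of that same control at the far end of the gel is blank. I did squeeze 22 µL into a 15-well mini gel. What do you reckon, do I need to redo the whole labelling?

No, keep the labelling. This looks like spillover during loading. The buffer-only lane has no protein of its own to label, and the same control is blank when loaded far away, so the control tube is clean. Many 15-well mini gels hold only about 15 µL per well, so 22 µL could easily have spread to both neighbours.

If you only needed a yes or no, the distant control already gives you that. For a figure or quantification, rerun the samples you have, since the labelled lane lost a little material.

Load 10 to 12 µL per well, rinsing the wells first and dispensing slowly with a gel-loading tip. Stop at the pipette's first stop so a bubble doesn't push the sample out. Load the controls first, put a lane of 1x sample buffer between them and the labelled protein, and start the run promptly. If you need all 22 µL for signal, use a 10-well gel, which usually takes it comfortably.

Should the band still appear next door at the lower volume, look for torn well dividers or gel pulling away from the plate, and use a fresh gel. Meanwhile, keep the leftover samples frozen and dark, and if your probe attaches through a disulfide, rerun them without reductant or boiling.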